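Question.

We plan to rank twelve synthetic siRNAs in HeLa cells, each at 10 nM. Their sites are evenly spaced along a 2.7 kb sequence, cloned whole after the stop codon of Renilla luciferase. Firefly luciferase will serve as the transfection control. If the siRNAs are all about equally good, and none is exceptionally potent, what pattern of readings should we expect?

Model answer. Equal activity gives equal readings only if the other differences between candidates leave the measurement alone. Where one enters it, that difference is reported as the property of interest. A microscope that measures height with a hovering pipette, for example, shows strongly charged surfaces as too low, because charge changes the hovering gap.

These siRNAs differ in distance from the reporter's coding region. With shRNAs and GFP, long inserts can understate knockdown, and farther sites tend to look weaker, possibly because translation continues after a distant cut. For siRNAs and luciferase this is only a suspicion, but if it holds, expect modest knockdown that declines raggedly along the insert. Good distal siRNAs would be discarded.

A common full-length reporter therefore cannot be assumed to rank them fairly. Clone separate fragments of about 400–650 bp directly after the stop codon, and test each siRNA on its own fragment, with a non-targeting control for each construct. If the long layout is responsible, knockdown should improve, especially at distal sites. Confirm the finalists on the native transcript.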